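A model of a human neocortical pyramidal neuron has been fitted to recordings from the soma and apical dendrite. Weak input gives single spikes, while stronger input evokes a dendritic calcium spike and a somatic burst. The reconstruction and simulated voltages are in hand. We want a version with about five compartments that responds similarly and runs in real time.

These voltages come from two excitable regions exchanging current along a cable. Somatic spikes help trigger the calcium spike, which sends current back to drive a burst. Bursting therefore depends on the cable as well as the channels.

**Merge the branches.** A branch of length lᵢ and radius rᵢ has axial resistance Rₐlᵢ/(πrᵢ²), where Rₐ is axial resistivity. Parallel conductances add, so branches of equal length are equivalent to a cylinder of radius √(Σrᵢ²). For unequal lengths, use the weighted mean Σ(lᵢrᵢ)/Σrᵢ. Form three successive cylinders this way, leaving the soma intact.

**Identify what was lost.** Averaging lengths yields a short chain, placing the calcium spike region close to the soma. In pyramidal models this can abolish calcium spikes and bursts, even with increased calcium conductance. In Purkinje models, shortening can remove tonic firing instead.

**Restore separation.** Extra membrane adds load without adding distance. A cylinder of length L and diameter d, however, adds axial resistance 4RₐL/(πd²) for an area of only πdL. Hence we insert one long, thin cylinder between soma and chain. It stands in for excitable dendrite, so it receives the dendrites' active and passive properties.

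**Restore membrane totals.** Define C as original dendritic area divided by reduced dendritic area, including the new cylinder. Totals equal density times area, so multiply dendritic capacitance and channel, pump and exchanger densities by C. Multiply calcium shell depth by C too, preserving shell volume. Any extracellular potassium accumulation coefficient should start divided by C, offsetting the larger current density, and then be refitted.

**Determine L.** This is the decisive step, and the algebra does not settle it. Coupling depends on Rₐ, so borrowed lengths are only guesses. Sweep L at your own resistivity, updating C, and require both single spiking and bursting. Too much separation also removes bursts, so their absence calls for trying shorter and longer cylinders.

The construction has qualitative support from only one Purkinje model. For this neuron, verify somatic and dendritic voltages, synaptic responses and a shared perturbation against the full model.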